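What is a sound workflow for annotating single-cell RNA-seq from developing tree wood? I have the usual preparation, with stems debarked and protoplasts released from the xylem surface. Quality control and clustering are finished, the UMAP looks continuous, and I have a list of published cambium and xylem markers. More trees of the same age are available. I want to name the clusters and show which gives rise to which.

**Best answer:** Name the differentiated cell types before choosing any origin. It is tempting to begin where WOX4, PXY and PIN1 peak, but debarking takes away most initials, and ray parenchyma can then top that ranking. You would run the ray lineage backward. In situ signal beside the cambium and distance from vessels and fibers both fit rays too.

1. Build laser-microdissected references, ideally from the same internode. Collect fibers from transverse sections and visibly pitted vessels from tangential ones. Take rays only from the middle of tangential sections, since oblique rays at the edges overlap fibers. Aim for three replicates per type, each about 1.6 square millimeters of 16-micrometer cryosections. Budget roughly six times longer for rays.

2. Correlate every cluster with every reference across the transcriptome. Separately, count upregulated genes they share, using adjusted P below 0.05 and at least twofold enrichment. Assign a name where the two agree. This is the decisive step.

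3. Check the biology. Rays should show photosynthesis genes, vessels expansins, and fibers strong secondary-wall and monolignol expression. Moderate monolignol expression is normal in rays.

4. Look at ANT and PEAR1. Their near absence suggests that initials and phloem were peeled away.

5. Follow each endpoint's upregulated genes backward through the remaining clusters, seeking separate ray and fusiform origins. Their intermediates are similar enough to merge on a UMAP. Meristem gene sets should peak at the origins, and wall sets should rise toward vessels and fibers. Compare the order with serial tangential sections, and use HD-ZIP III only as support, since it varies by species.

If references are out of reach, examine the WOX4/PXY/PIN1 cluster for photosynthesis genes and for in situ signal following rays in tangential sections. With both, call it a putative ray endpoint. If the evidence is unclear, omit the label and arrows.

This advice comes from poplar and other labs' results are mixed, so test it in your species. Without lineage tracing, origins and paths remain hypotheses.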